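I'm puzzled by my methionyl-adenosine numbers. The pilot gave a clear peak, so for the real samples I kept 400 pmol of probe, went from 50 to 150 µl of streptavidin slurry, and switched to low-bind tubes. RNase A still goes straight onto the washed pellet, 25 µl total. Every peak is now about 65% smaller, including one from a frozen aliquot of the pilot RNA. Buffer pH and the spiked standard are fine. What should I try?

Go back to 50 µl of slurry. The pilot RNA dropped too, which implicates the prep, and surplus beads in a 25 µl digest can cost most of the signal, probably by hindering cleavage or retaining product. Trapped wash also dilutes it. For more signal, add input RNA first.

Run pilot RNA with both bead amounts in the low-bind tubes. Rinse the larger pellet after digestion, then redigest it with fresh RNase A. Substantial product in the rinse means trapping, while more after redigestion means incomplete cleavage. If both preps are low, try the old tubes and look for methionine sulfoxide at +16 Da.

About 500 pmol of rated oligonucleotide capacity should cover your probe. If 50 µl falls well short, test less probe before more beads. If you do need 150 µl, drain the pellet thoroughly and digest in 75 µl at the same enzyme concentration, with shaking. Pool with one rinse, acidify to protect the ester, and freeze-dry to concentrate.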